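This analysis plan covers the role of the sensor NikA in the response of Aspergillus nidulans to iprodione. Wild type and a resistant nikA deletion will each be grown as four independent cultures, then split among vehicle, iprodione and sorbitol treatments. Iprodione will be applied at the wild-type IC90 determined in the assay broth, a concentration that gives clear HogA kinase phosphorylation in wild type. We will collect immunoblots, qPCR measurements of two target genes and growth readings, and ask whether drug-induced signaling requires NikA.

The analysis will be a standard comparison of genotype and treatment at one dose. Such a comparison can understate a sensor's role when the drug is supplied far above its growth-inhibitory concentration, where it may activate the pathway by another route. Here the dose is one times the concentration that inhibits growth by 90% in the same broth, and wild type responds clearly. The design therefore needs no additional doses.

1. We will divide phosphorylated HogA by total HogA and normalize transcripts to stable reference genes. All values will be analyzed on a log2 scale, with the independent culture as the unit of replication.
2. We will compare the vehicle samples of the two strains and report any resting difference. Plots will show every group relative to vehicle-treated wild type.
3. For each culture, induction will be the iprodione value minus its matched vehicle value.
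4. The primary estimate will be mean wild-type induction minus mean mutant induction, with a 95% confidence interval. Phosphorylation will be the primary readout, and transcripts will be reported in support.
5. Sorbitol induction will be calculated in the same way. A flat drug response will be attributed to loss of drug sensing only if the mutant responds to sorbitol.
6. Growth will be reported as a separate outcome and will not stand in for signaling.

If wild type is induced and the mutant's interval excludes any substantial induction, we will conclude that the response requires NikA. Reduced but clear induction will indicate partial dependence, and closely matching induction will indicate that NikA is dispensable. Wide intervals will be reported as inconclusive. Each conclusion will specify the concentration, medium, culture age and exposure time.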